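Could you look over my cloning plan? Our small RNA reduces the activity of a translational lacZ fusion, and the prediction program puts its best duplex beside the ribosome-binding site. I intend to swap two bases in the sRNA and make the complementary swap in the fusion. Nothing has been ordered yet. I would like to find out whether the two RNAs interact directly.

Before ordering, find out where else those sRNA bases could pair. If repression needs the same segment to bind twice, your sRNA swap will destroy both duplexes and your reporter swap will restore just one. A real interaction would then fail your test.

Take the 10–15 nucleotides around the planned change and compare them with the entire leader and the start of the coding sequence. Rerun the program with its favorite site hidden, and look by eye too. Allow wobble pairs, and retain short matches even away from the ribosome-binding site.

Sketch each duplex to locate the bases facing your swap. If there are two sites, order three reporters, compensated at one, the other and both. Preserve the Shine-Dalgarno core, start codon and local structure.

Measure these and the original fusion with empty vector and each sRNA, dividing each reporter's empty-vector activity by its activity with sRNA. A preference that reverses only in the double construct implicates both sites. Do not discard a site because wild-type sRNA still represses its single mutant, since the other site remains available.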